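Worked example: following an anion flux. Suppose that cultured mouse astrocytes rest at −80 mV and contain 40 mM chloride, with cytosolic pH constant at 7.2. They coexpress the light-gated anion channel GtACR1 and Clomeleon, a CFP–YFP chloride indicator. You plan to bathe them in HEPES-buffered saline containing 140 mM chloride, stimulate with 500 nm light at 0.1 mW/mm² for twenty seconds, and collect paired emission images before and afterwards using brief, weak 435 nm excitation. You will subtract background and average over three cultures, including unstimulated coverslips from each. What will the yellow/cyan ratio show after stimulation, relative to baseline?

Start with the driving force. The chloride equilibrium potential is about 60 mV × log(40/140), or −33 mV. At −80 mV the cell is well negative of this, so opening GtACR1 lets chloride out. Potassium leaves through the astrocyte's large resting conductance, balancing the charge and sustaining the efflux.

Chloride quenches Clomeleon's YFP, so losing chloride increases yellow emission relative to cyan. With pH constant, YFP's proton sensitivity does not contribute.

Could the stimulus change the ratio directly? Light at 500 nm excites YFP but hardly excites CFP, so it could bleach them unequally. However, the dose is only 2 mJ/mm², which amounts to roughly a hundred excitations per YFP molecule, whereas bleaching typically takes ten thousand or more. The loss would be roughly 1% at most, and it would lower the ratio, so it could neither mimic chloride efflux nor hide a substantial one.

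The yellow/cyan ratio will therefore rise above baseline after stimulation, reporting a fall in cytosolic chloride, while unstimulated coverslips stay essentially unchanged.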